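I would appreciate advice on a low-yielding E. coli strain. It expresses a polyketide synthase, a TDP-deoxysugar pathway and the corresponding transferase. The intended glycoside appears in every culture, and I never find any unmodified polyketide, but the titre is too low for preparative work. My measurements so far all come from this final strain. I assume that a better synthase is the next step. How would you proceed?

Start by building the same strain without its sugar genes, since those genes can slash polyketide output without leaving any aglycone behind. Culture both identically. Divide the producer's combined glycoside and aglycone molarity by the control's aglycone molarity.

If the answer approaches one, pursue the synthase. If it is much smaller, first knock out the precursor-consuming genes rmlC, wecDE and vioAB, where present, sparing rmlA and rmlB. An order-of-magnitude improvement is possible despite complete glycosylation. That estimate rests on limited evidence, so check absolute titre against the unmodified producer.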